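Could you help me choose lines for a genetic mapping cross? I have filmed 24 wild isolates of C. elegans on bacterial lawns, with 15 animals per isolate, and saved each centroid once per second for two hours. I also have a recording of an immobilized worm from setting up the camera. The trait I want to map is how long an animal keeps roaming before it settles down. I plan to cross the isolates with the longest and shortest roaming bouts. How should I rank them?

Your ranking depends on where bouts end, so get the segmentation right first. A hidden Markov model with Gaussian emissions treats one extreme frame as overwhelming evidence for a switch, even after a log transform. You could end up mapping jerkiness or tracking errors. Use Student's t emissions, a shared covariance and a fixed switching penalty, which together limit what one frame can do.

1. Flag a reversal, r = 1, when successive velocities satisfy v₁·v₂ < 0. Omit turning angle, which is noisy in slow worms and mostly reflects reversals.
2. Compute speed and acceleration, taking |v₂−v₁|/Δt normally and |v₂+v₁|/Δt at reversals. Their correlation helps identify dwelling. Transform each by asinh(value/noise), taking the noise from your immobilized worm.
3. Give each state a mean μ and reversal probability p. For the two transformed features x, use the emission pʳ(1−p)¹⁻ʳ|S|^(−1/2)(1+q/5)^(−7/2), where q = (x−μ)ᵀS⁻¹(x−μ) and S is 3/5 of the covariance C.
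4. Fix the switching probability at Δt/τ, starting with τ = 86,400 s. This is an evidence threshold and still allows minute-long bouts.
5. Fit one state, then split it into two copies with slightly different speeds.
6. Alternate forward-backward with posterior-weighted updates of p, μ and C, keeping transitions fixed and C pooled across states. After convergence, run one unconstrained pass for separate covariances and transition rates.
7. Shuffle the feature vectors in time and refit. Switching should largely disappear, leaving one dominant state.
8. Measure bouts using common state definitions, but fit animals individually too. An isolate that roams slowly could otherwise appear to roam briefly.

Before crossing anything, repeat the ranking at several values of τ, down to 300 s. Durations can shift severalfold while the states look unchanged. Choose parents that stay well apart throughout, report τ, and score their descendants with the same settings.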